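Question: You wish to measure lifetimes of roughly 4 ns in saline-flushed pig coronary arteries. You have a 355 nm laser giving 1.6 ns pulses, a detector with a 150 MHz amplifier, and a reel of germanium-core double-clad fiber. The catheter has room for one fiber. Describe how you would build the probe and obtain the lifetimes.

Model answer: Excitation and signal must share a material that can fluoresce. Overlapping emission gets mistaken for the target's, as when light probably from ionized tyrosines distorts estimates of a protein's tryptophan exposure. Here the core emits in the artery's bands, defeating filters, and including its earlier light would understate the lifetime.

The solution rests on a particular property of this fiber: with a cladding launch, its fluorescence is mainly a burst from the input end. Arterial emission comes one round trip afterward. I would therefore launch into the inner cladding and cut about 1.6 m, giving 16 ns of separation. I would gate from the intervening valley through 20 to 28 ns of decay, verify a flat saline blank there, and subtract the dye-calibrated instrument delay from the gated centroid.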